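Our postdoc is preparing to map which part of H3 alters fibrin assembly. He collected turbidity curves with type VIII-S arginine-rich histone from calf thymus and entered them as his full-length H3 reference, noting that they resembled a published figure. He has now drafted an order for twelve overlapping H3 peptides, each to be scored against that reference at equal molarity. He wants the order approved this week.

The order should wait until he has tested recombinant full-length H3, because he may be mapping another histone's activity. Expect his reference to consist largely of H4 and H2 variants, with only minor H3. Resemblance to a published curve cannot establish identity, as this fraction's effects on fibrin vary too widely. He should relabel it as mixed core histones, stating mass concentration and lot. Composition data are sparse, so he should also examine his powder by LC-MS/MS and on a 15% SDS gel beside pure histones.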